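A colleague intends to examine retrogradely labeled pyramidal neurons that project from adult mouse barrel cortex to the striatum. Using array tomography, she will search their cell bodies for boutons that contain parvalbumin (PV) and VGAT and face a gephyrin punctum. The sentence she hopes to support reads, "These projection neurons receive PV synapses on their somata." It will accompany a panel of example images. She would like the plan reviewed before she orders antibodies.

Gephyrin at somatic PV synapses deserves a moment's thought. In ultrathin sections of this cortex, insisting on it loses between a fifth and a third of the synapses on cell bodies, against roughly one in ten on dendrites. That matters when someone reports somatic numbers or compares the compartments, because the soma comes out looking less innervated than it is. Such work needs a synapse definition that doesn't depend on gephyrin.

Her sentence, however, claims only that the synapses exist. It rests on those she finds, and any she overlooks could only add to them. Asking for a postsynaptic marker helps her, since her real risk is mistaking a passing bouton for a synapse. The ordinary procedure is right:

1. She should stain the serial sections for PV, VGAT and gephyrin, image the retrograde label, and register the channels and sections.
2. She should outline each labeled cell body through the stack.
3. She should find boutons on that outline in which PV and VGAT coincide on consecutive sections, so that a stray speck cannot qualify.
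4. She should confirm that a gephyrin punctum lies directly against each bouton, on the membrane of the labeled soma and not in a neighboring process.
5. She should run her usual staining controls and make sure that such appositions are more frequent than with the gephyrin channel shifted.
6. She should collect clear examples from several cells in each animal and display them as serial sections.

The legend should describe these as examples, without presenting them as a full count or calling the remaining boutons nonsynaptic. Adding receptor antibodies or surveying marker coverage would cost time without changing what clear positive examples show. I recommend that she order the three antibodies and proceed as planned.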